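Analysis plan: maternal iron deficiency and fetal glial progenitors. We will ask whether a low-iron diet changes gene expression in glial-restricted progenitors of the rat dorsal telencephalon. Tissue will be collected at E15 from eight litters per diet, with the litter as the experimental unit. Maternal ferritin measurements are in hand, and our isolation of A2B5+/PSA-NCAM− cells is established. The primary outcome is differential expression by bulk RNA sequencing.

**Rationale.** Libraries will be made after selective culture. We expect around four-fifths of freshly sorted cells to be postmitotic neurons, which would dilute progenitor responses and contribute responses of their own. Tighter gating cannot help, because both populations share the sorting phenotype.

**Baseline.** We will stain an aliquot from every litter for βIII-tubulin and multiply the negative fraction by the cell count to estimate progenitor yield.

**Purification.** Cells will spend seven days at 37°C on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. They will be passaged twice, with nonadherent cells discarded. Neurons are lost through poor survival and weak attachment. We will avoid serum, which induces astrocytes, and will not substitute PDGF-AA, which sustains neurons while progenitors disappear.

**Acceptance.** Because the method has limited supporting evidence, each sister culture must show zero βIII-tubulin+ cells out of 300, giving a 95% upper bound near 1%. Any additional passage will apply to all samples, so that cultures are rinsed and lysed with matching histories.

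**Identity.** We will require A2B5, nestin and Sox2 expression without Olig2, PDGFRα, NG2, O4, CD44 or GFAP. To exclude stem cells, we will run three six-day differentiations:

- Cultures given 1 ng/mL PDGF-AA plus T3 and T4 at about 45–50 nM each must form GalC+ oligodendrocytes.
- Cultures given 2% fetal bovine serum must form GFAP+ astrocytes.
- Cultures given 10 ng/mL NT-3 and 100 nM retinoic acid must form no neurons, while unsorted controls do.

**Interpretation.** The diet comparison will describe culture-expanded progenitors, whose transcriptomes may have changed since dissection. We will not interpret fresh-versus-cultured differences, which mix neuron removal with culture effects. Claims about expression in vivo would need a separately piloted approach, such as single-cell sequencing.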